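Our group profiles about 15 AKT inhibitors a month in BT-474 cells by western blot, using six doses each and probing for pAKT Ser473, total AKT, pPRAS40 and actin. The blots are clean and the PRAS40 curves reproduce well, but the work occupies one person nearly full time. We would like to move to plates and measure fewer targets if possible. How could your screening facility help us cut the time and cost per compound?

I would move you to a 384-well homogeneous assay, such as HTRF or AlphaLISA, with pPRAS40 Thr246 as the single routine readout. It reports AKT activity and already works in your hands. Ser473 is poor for ranking compounds because ATP-competitive inhibitors raise it while allosteric inhibitors lower it.

We would set it up as follows.

1. We would optimize cell number, starting at 5,000 to 20,000 per well, to find the linear range. BT-474 cells clump and attach slowly, so we would dissociate them well and allow 48 hours before dosing, keeping your serum conditions and treatment time.
2. We would test plate performance using DMSO and a fully inhibitory dose of a reference such as capivasertib, aiming for a Z′ above 0.5.
3. We would rerun five or six compounds spanning your western potencies, looking for similar ranking and IC50s within about threefold.
4. Each month, we would dispense ten threefold dilutions in triplicate, with DMSO matched at 0.1%. All 15 compounds fit on two plates with controls, even leaving out the edge wells.

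Allow about a month for setup, then one or two hands-on days per batch, including an independent repeat. Detection reagents typically cost a dollar or a few per well, so most of the saving is labor, and dropping to duplicates trims the cost further.

Actin and total AKT can go for treatments of a few hours. For overnight dosing, add total PRAS40 or a parallel viability plate so that cell loss doesn't pass for inhibition. Keep the full western for leads.

If reagent cost matters most, an in-cell western or automated immunofluorescence is cheaper per well and includes cell number normalization, but needs more washing and antibody validation. Your current antibody may work.

To get started, send us your cells, treatment protocol, 10 mM DMSO stocks and western IC50s, and we can cost a pilot.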